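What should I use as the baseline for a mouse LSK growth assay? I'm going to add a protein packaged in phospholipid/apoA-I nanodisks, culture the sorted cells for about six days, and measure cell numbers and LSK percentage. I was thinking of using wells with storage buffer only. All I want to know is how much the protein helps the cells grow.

Use empty disks as the baseline, and keep buffer as a second control. The unloaded carrier boosts total and absolute LSK numbers in these six-day cultures, so buffer alone risks overstating your protein's effect. The carrier does this while looking inactive in a 24-hour β-catenin assay.

Build empty and loaded disks side by side from the same stocks, dose them equally, and equalize leftover detergent. Keep all three groups until harvest. Count cells, since percentages can miss growth. Empty minus buffer measures the carrier's effect. Report loaded minus empty as your protein's contribution.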